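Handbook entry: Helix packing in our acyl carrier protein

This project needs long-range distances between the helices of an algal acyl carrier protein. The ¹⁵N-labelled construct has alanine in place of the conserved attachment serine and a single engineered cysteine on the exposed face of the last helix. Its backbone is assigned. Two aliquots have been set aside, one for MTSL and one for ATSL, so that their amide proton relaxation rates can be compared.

ATSL calls for caution when it is carried on a flexible phosphopantetheine arm. There, its slightly different head group can hold the arm in two long-lived states and split the reference peaks, so the MTSL sample is reduced with ascorbate instead. This construct lacks the attachment serine and cannot carry an arm. Its label sits on an ordinary surface cysteine, and the standard two-sample procedure is appropriate.

1. Record a ¹H-¹⁵N HSQC of the untagged protein. It provides a baseline for judging whether either tag disturbs the fold.
2. Remove all DTT and TCEP from both aliquots, because these reagents cleave the disulfide that holds the tag.
3. Add tenfold excess MTSL to one aliquot and tenfold excess ATSL to the other. Leave them for 16 hours at 20 °C so that labelling can finish.
4. Run each through size exclusion into the same batch of buffer. Free nitroxide would otherwise broaden exposed amides regardless of their distance from the cysteine.
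5. Confirm both masses, since untagged protein in the MTSL sample would weaken the apparent enhancement.
6. Match concentration, pH and temperature, so that differences in relaxation can be attributed to the electron.
7. Overlay the ATSL spectrum on the baseline, as for any reference. Look for single peaks, with only small shifts near the tag.
8. Measure amide proton R₂ in both samples. Begin with delays near 0, 8, 16 and 24 ms, then adjust them to cover the decay.
9. Calculate Γ₂ = R₂(MTSL) − R₂(ATSL), which removes the relaxation common to both samples, and derive distance restraints as usual. Fully bleached peaks give no rate, so record only that those amides come within roughly 10 Å of the label at least transiently.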